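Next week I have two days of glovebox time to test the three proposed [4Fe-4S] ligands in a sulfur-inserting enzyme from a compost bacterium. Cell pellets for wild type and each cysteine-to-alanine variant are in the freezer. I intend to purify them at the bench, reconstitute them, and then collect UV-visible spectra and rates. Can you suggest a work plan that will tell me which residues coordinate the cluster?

Take spectra before the glovebox too, keeping air exposure equal, and divide each variant's A410/A280 by wild type's. Repeat after identical reconstitution and desalting. A protein lacking one ligand may emerge with about half the cluster signal, yet recover nearly all of it and show roughly two-thirds activity. Measuring only afterward could therefore hide a real ligand. Not every enzyme recovers, and the paired spectra will tell you whether yours does.

Also start cloning all three doubles and the triple. Check folding, look for progressively greater losses, and treat the triple as your candidate negative control.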